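It is easy to read a low microarray score as meaning that a DNA deletion is false. But the score rises with the number of probes covered, so a long artifact can beat a short, real deletion. Raising the cutoff sacrifices many true variants for little gain.

Protein abundance misleads similarly in cells engineered to make CRY1, a clock protein that represses its own gene. Working clones can hold less of it than unmodified cells, possibly because of feedback, and a screen for high expression rejects them. In both cases, a description of the typical positive has become an entry requirement.

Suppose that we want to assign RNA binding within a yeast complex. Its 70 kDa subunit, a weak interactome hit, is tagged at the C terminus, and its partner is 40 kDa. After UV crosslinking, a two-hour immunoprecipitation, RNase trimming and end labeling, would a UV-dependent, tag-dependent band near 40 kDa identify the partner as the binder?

Full length is the entry requirement here, corresponding to the high score or abundant protein. A shorter form of the tagged subunit would fail it, and its RNA would be awarded to the partner.

Probe that membrane for the tag, with long exposures. Without a matching band, the partner remains a candidate. With one, score that species against its own tag signal: if it is 5% of the recovered protein, using the total understates its labeling twentyfold.

Unlike a small deletion, however, a short protein can be made during handling, with or without UV. Check whether it accumulates in incubated lysate, weakens with protease inhibitors or vanishes with an N-terminal tag. Report a binding subpopulation only once cleavage is excluded, and leave open that the 70 kDa form binds but labels poorly.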